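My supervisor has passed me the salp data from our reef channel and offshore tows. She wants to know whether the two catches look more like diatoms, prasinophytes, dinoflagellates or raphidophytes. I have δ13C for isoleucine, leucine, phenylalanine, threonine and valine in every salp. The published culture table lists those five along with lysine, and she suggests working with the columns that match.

Does trimming the table cost me a contrast? It would if isoleucine were the missing column, because diatoms and prasinophytes then overlap. But I have isoleucine and lack only lysine, and these four groups still separate without that. The matching columns will do.

I'll centre every culture and salp on its own mean over those five, drop one redundant column, and fit the discriminant model with routine cross-validation. Then I'll assign the salps, confirm that they sit near the clusters, and report which algae each catch resembles.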